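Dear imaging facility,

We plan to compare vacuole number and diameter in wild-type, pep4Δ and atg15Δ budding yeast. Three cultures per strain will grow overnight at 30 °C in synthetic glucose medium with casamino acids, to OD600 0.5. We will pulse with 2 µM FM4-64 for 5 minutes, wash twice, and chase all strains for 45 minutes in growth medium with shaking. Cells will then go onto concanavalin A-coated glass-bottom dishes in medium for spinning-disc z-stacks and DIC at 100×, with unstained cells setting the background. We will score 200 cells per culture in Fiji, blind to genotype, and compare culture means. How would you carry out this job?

Let's follow the dye. FM4-64 enters the plasma membrane and travels through endosomes to the vacuole, so an incomplete chase could leave puncta that we mistake for small vacuoles. However, 45 minutes in growth medium is normally enough after a short pulse, and neither deletion removes a core part of that delivery route. The pulse is light, but dim staining would be apparent against the unstained cells, and DIC gives us a second view of the larger vacuoles.

Next we should ask what the mutants leave undigested. Pep4 activates vacuolar hydrolases and Atg15 breaks down membranes inside the vacuole, so both deletions can accumulate autophagic bodies and other vesicles. In starved cells, these could crowd the lumen and confuse the outlines. Our cells are at OD600 0.5 with glucose and amino acids, where bulk autophagy should be low. Some internal signal may remain from constitutive traffic, but number and diameter come from the outer vacuolar membrane, which should still be distinguishable.

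Could handling change the vacuoles? They fuse in hypotonic conditions and remodel when glucose runs out, so mounting in water or plain buffer would worry us. Here both the chase and imaging take place in medium, and concanavalin A holds cells by their walls without squashing them.

Finally, a single optical plane would miss lobes and underestimate diameters, but the z-stacks let us find each vacuole at its widest. Very small, tightly packed lobes may merge, although typical vacuoles, roughly one to three micrometres across, are comfortably resolved.

We can be fairly confident that none of these risks will distort the comparison, so we would carry out the job as planned.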